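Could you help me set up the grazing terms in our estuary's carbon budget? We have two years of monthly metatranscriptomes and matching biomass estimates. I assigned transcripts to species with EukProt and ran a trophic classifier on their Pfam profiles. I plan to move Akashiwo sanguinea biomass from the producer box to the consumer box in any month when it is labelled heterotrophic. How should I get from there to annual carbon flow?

Test those labels before moving any carbon. Gaps in a reference can resemble unexpressed genes, so the same reads may yield a different feeding season with another database. Reassign your proteins using PhyloDB, keeping the settings and classifier unchanged. In both Akashiwo bins, total the monthly expression of photosynthesis, carbon fixation and digestive pathways. Move biomass only for shifts that appear with both references and fit those totals. For disputed months, run the budget both ways and report the range. Even supported labels are predictions, so grazing rates must come from feeding measurements.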